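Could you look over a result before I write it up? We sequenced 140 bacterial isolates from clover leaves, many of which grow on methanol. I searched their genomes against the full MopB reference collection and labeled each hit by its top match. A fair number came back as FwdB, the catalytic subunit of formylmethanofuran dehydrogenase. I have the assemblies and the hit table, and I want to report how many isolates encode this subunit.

First check the metal ligand in every FwdB hit, whatever its score. The scaffold protein FhcB kept the fold but lost the cofactor, and it can match FwdB best even when your references include FhcB.

Translate the full genes from your assemblies, preserving any selenocysteine, and align them with characterized members of both families. Locate the ligand column using an FwdB of known structure. Retain sequences with cysteine or selenocysteine, reject well-aligned ones without either, and leave unclear cases unresolved. Count isolates with a retained gene, then give a second count that includes unresolved candidates.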